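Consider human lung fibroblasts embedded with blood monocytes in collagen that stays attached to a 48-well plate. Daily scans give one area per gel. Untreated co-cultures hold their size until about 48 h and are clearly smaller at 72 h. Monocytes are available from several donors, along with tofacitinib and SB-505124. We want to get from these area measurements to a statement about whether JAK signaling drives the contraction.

Keep one set of gels drug-free for the first day, add tofacitinib at 24 h, and make that the primary JAK comparison. The reason follows from how a final area arises.

The area reflects three days of successive signals. A drug's net effect therefore depends on whether it is active when its target matters, and on whatever it changed beforehand. Dosing once at casting assumes both that activity lasts and that early exposure is neutral. Neither is assured: tofacitinib at casting can leave contraction intact although addition at 24 h largely blocks it. TGF-β receptor inhibition behaves oppositely. Redosing would address only fading activity, so a drug-free first day is needed.

The design follows from this.

1. Cast drug-free 250 µL gels with about 200,000 fibroblasts and one million monocytes each. Set them for 1 h at 37°C, add 750 µL medium, and call this 0 h.
2. Assign vehicle, early and delayed triplicates per donor. Add fibroblast-only gels, which should keep their size, and co-cultures given 5 µM SB-505124 at 0 h as an inhibition control.
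3. Dose the early arm at 0 h and the delayed arm at 24 h, giving the other arms vehicle each time. Gel plus medium is 1 mL, so 10 µL of 100 µM tofacitinib gives about 1 µM. Keep the existing medium, which holds the secreted factors.
4. Scan daily, confirming that vehicle gels are uncontracted at 24 h.
5. At 72 h, compute 100 × (uncontracted area − final area) / uncontracted area. Compare each arm with vehicle using paired donor means.
6. Verify phospho-STAT3 suppression in parallel gels before accepting a negative. An arm dosed twice helps separate fading activity from an effect of early exposure.

The 24 h mark cannot be derived and has limited experimental support, so check it by shifting the addition within the lag.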